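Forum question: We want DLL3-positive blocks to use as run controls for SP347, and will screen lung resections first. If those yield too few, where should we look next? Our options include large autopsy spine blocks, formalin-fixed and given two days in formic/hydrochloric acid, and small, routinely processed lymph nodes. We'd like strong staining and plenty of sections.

Best answer: You would be choosing a reference by its signal alone, from material with an extra, harsh step in its history. If that step can generate signal, picking the brightest samples may select for the artefact.

For you, that could mean a spine block with no DLL3 certifying every future run.

The risk is specific: a day or two in that acid can make negative cells show membranous SP347 staining, while weakening the real, granular cytoplasmic kind. This is known only from cell lines, and is unexplained. Screen the lymph nodes next, and choose blocks with granular cytoplasmic staining, including a low expresser. Accompanying membrane staining is fine in those. Label any membranous-only spine block indeterminate, however striking it looks, and keep it out of both your positive and your negative controls.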